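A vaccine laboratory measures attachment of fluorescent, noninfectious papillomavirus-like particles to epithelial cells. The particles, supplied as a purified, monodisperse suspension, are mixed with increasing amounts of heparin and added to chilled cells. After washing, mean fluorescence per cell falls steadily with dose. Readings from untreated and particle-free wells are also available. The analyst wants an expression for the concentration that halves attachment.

Begin with what heparin can reach. When virus is embedded in an intact cell-surface matrix, as with HTLV-1, competition may fail and heparin may promote adhesion. These particles are purified and individually suspended, so their binding sites are exposed and ordinary competition is the right model.

Each reading is background B plus a signal proportional to the number of attached particles. At heparin concentration c, F(c) = B + kN(c). Subtracting the particle-free reading and dividing by the corrected untreated reading cancels k:

y(c) = [F(c) − B] / [F(0) − B].

Thus y is the fraction of attachment remaining. As heparin occupies particle sites, fewer can bind cellular heparan sulfate. Since each particle has many sites, allow an empirical slope h and fit:

y(c) = 1 / [1 + (c / IC50)^h].

Setting c equal to IC50 gives one half, as required. Check that the doses span that point and that the curve approaches background, then report IC50 with its uncertainty. The decline can be read directly as inhibition of attachment.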